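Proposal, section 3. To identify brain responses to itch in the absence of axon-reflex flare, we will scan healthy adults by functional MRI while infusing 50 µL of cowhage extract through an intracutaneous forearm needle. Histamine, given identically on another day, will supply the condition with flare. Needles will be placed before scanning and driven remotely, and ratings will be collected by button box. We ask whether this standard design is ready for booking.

Review. Many readers will fear that needle insertion contaminates the brain signal, but placing it before the scan answers them.

My concern is that, to make two conditions match, you have moved one agent onto the other's route. Matching delivery can erase the very difference under study, if that difference arose partly from where each substance was deposited.

Cowhage normally arrives on superficial spicules. From your needle it will probably reach deeper mechano-insensitive C-fibres, the class that histamine uses to produce flare. Both conditions would then include those fibres, and you might conclude that the brain treats two pathways alike when you had never separated them. The injection also hurts more than spicules do, which could add activity that you would attribute to itch.

Please revise before booking. The near absence of flare with cowhage holds for spicules alone: the area rises from roughly 1 cm² to roughly 14 cm² when extract is injected. Keep your remote delivery, but load it with BAM8-22 at 0.04 mg/mL or β-alanine at 8.9 mg/mL, in synthetic interstitial fluid at pH 7.4. Injected at 50 µL, either produces itch without widespread flare. Pilot your actual needle and pump outside the magnet, with vehicle and histamine controls, laser Doppler scans at baseline, 1.5 and 3.5 minutes, and separate itch and pain ratings for six minutes.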